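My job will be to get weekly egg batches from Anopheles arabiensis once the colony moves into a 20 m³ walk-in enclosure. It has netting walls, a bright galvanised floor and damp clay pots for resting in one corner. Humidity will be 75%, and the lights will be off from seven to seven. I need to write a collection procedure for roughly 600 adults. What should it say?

The move turns a short hop to the laying site into a search across a large, shiny space. If the background gives off the same signal as the thing being sought, an animal may settle for the background.

Anopheles gambiae often lays on reflective floors in large dark cages, probably mistaking metal for water, and a dim light on the dish is the working remedy. I can't assume that its relative shares either the habit or the response. Still, I suspect an unlit dish would miss eggs and make the colony seem to be adapting badly.

I'll write the first collections as a check. Two to three days after feeding, a 16 cm dish of soaked sponge under filter paper goes next to the pots before dusk. Collections will alternate between darkness and a faint lamp trained on the dish until morning. Each time, I'll count eggs in marked, previously cleaned floor patches, scale up to the full floor, and divide dish eggs by dish plus floor eggs. If the lamp helps this species, that fraction should rise on lit nights, and the procedure will then specify the dimmest all-night setting that keeps it high.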